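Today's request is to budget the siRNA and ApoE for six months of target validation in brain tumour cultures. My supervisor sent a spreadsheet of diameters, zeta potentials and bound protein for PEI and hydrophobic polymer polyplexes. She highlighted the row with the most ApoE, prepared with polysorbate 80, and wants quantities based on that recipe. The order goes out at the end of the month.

My budget depends on a recipe that delivers, and this spreadsheet cannot identify one. Polysorbate anchors ApoE on solid particles, yet can stop polyplexes entering cells while size and charge look fine and binding rises. I will instead incubate formed polyplexes directly with 12.5 µg/mL ApoE for one hour at room temperature. PEI should benefit a little and the hydrophobic polymer more. Since the evidence is sparse, I will check trypan-quenched uptake and knockdown against uncoated complexes and free siRNA, then cost whichever formulation works.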